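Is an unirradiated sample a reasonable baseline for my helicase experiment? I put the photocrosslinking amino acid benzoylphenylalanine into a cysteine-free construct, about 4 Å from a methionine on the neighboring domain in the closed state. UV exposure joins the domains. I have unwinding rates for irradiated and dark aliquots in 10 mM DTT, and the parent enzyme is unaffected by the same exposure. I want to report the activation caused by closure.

Two cysteines about 4 Å apart can spontaneously form a disulfide, locking a supposedly free control, apparently even in 10 mM DTT. That is when you would titrate reductant beside a chemically locked reference. Your construct has no cysteines, however, so that bond cannot form, and your crosslink requires light. The dark aliquot is the right baseline. Keep it shielded, match the protein concentrations, and divide the irradiated rate by the dark rate in your existing buffer. Report the crosslinked fraction too, since incomplete conversion reduces the observed activation.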